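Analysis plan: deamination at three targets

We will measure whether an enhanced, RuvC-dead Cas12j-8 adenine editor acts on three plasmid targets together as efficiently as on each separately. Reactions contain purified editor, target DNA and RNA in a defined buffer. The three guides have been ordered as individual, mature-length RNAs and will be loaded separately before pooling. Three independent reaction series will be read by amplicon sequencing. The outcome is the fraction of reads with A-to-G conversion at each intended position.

These reads arise when a guide-loaded editor binds its target and converts adenine to inosine, which is copied as guanine during PCR. Conversion therefore depends on the supply of usable complexes.

Providing for guide release can be needless work when this editor is expressed in HEK293T cells. There, a plain three-spacer array can perform about as well as single guides, by an unknown route. Our reactions, however, contain only purified components. Cas12j needs RuvC to process arrays in vitro, and nothing in our buffer substitutes for it. Separate mature guides are the appropriate choice, and we will use them as ordered.

1. We will run each complex alone and all three together, matching each complex's concentration, the target amounts and the incubation time.

2. We will calculate converted reads divided by total reads at each position, and subtract the no-guide background.

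3. We will divide pooled conversion by single-complex conversion within each series, and report the mean and spread for each target.

Ratios near one, measured before conversion plateaus, will indicate little interference under these conditions.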